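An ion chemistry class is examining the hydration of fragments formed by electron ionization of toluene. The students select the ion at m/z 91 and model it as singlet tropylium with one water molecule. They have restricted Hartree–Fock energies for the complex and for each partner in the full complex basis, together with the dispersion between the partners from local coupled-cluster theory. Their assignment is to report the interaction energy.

Question 1: Most people would first add the dispersion to the restricted Hartree–Fock interaction energy. When does that need rethinking?

Answer: It needs rethinking when a partner has unpaired electrons. In open-shell Hartree–Fock plus London dispersion (HFLD), only the dispersion calculation requires a restricted determinant. The reference term should then come from unrestricted Hartree–Fock by default, which can improve aromatic radical cation–water energies by several tenths of a kcal/mol. Restricted reference energies become worth considering if ⟨S²⟩ reveals strong spin contamination.

Question 2: Does that concern apply to the selected ion?

Answer: It does not. The parent ion at m/z 92 is a radical cation, but losing a hydrogen atom leaves an even-electron ion. Singlet tropylium and water are both closed-shell, so there is no unpaired electron to polarize the others.

Question 3: What should the students calculate?

Answer: They should use the restricted Hartree–Fock (RHF) energies they already have:

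ΔE_int = E_RHF(complex) − E_RHF(tropylium) − E_RHF(water) + E_disp.

Because the fragment energies were obtained in the full complex basis, the counterpoise correction is already included.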